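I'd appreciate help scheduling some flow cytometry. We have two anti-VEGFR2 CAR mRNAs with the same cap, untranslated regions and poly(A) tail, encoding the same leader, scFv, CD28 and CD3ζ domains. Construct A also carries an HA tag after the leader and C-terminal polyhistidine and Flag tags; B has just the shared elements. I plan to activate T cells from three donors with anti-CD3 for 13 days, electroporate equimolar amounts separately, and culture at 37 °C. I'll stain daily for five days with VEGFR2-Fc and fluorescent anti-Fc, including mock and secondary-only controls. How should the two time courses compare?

Surface CAR after electroporation reflects translation, mRNA decay, receptor turnover and dilution by cell division. These transcripts share the cap, untranslated regions and tail that largely govern translation and decay, and equimolar dosing compensates for their small difference in length. The proteins also share their targeting and signalling domains.

The tags could still matter. HA sits beside the scFv and might affect folding or VEGFR2-Fc binding, while the cytoplasmic polyhistidine and Flag tags might alter export or turnover. To change the schedule, however, they would need to shift expression severalfold or substantially shorten receptor lifetime. HA placed after the leader is usually tolerated, CD3ζ does not need a free C-terminus for export, and Flag adds only two lysines to a tail already containing many. A modest brightness difference is plausible, but there is no strong reason to expect different kinetics.

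The more practical concern is that expression from mRNA begins within hours, so a first stain at 24 hours may miss the peak. This would affect an estimate of maximum expression but leave the comparison of decline intact.

The two time courses should be broadly similar, peaking at roughly 6 to 24 hours, falling substantially over days two and three, and approaching mock levels around days four to five. Both constructs can follow the same daily schedule, with an extra stain at 6 to 12 hours if the peak matters. Median fluorescence should be compared within each donor alongside percent positive, because a slightly dimmer construct will cross the gate earlier even with an identical decay rate.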